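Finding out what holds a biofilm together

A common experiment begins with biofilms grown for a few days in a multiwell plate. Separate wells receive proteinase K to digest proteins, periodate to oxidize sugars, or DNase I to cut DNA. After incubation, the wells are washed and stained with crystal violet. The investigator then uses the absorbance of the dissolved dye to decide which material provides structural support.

Digestion need not make a well paler. Protease and periodate sometimes deepen staining, perhaps because an opened but still attached layer holds more dye. That explanation is unproven, and many biofilms simply disperse. Always include DNase: even two-day-old films of lactic acid bacteria may depend on DNA and respond in salty spent medium.

Express each blank-corrected absorbance as a fraction of its blank-corrected, buffer-matched control. Values below one implicate the target in building or retaining biomass. Values above one require attached cell counts or confocal biovolume before being called growth.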